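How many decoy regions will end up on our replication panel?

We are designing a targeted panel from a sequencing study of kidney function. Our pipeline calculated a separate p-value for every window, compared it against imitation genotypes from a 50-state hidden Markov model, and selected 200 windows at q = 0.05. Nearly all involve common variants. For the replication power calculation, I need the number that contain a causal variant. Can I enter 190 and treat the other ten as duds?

Not yet, because 190 could be optimistic. Your imitation genotypes are HMM knockoffs, which can miss the false discovery target when paired with marginal p-values. Neither common variants nor 50 states protects you. The likely reason is that real null windows pick up more signal from linked causal variants than their knockoffs do. No general correction factor is available.

I'd redo the selection with sequential regression knockoffs, which are better supported for this score. After clustering near-redundant variants, work through the dosages, fitting each on nearby correlated variants outside its cluster and any knockoffs they already have. Fitted values plus permuted residuals give the new knockoff.

Then check that exact generator and score combination. Using your genotypes, create hundreds of traits with realistic causal effects and rerun everything. Record false windows divided by max(1, selected windows), and take the mean. Shuffling phenotypes won't do, since it removes the signal that leaks. Try several distance tolerances too, because a false window may adjoin a real locus.

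If the mean is within 0.05, enter 0.95 times your new count as a rough figure. Otherwise, plan around the simulated rate.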